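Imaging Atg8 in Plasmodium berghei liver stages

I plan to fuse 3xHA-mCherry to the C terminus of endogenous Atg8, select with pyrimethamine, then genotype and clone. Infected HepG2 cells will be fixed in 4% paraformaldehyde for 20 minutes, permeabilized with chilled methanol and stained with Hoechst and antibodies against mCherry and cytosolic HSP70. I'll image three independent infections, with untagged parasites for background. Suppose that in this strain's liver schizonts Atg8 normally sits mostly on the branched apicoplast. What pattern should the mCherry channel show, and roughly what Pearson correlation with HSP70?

Expect diffuse mCherry throughout the parasite cytoplasm, with little or no branched pattern, provided you recover the line. Its correlation with HSP70 should be high, at a rough estimate 0.7 to 0.9.

Atg8 reaches the apicoplast membrane when its C-terminal glycine is activated by Atg7, passed to Atg3 and joined to phosphatidylethanolamine. In Plasmodium that glycine is already the last residue, and your tag covers it. If the fusion stays intact, it cannot be lipidated and remains soluble. If a protease such as Atg4 removes the tag, Atg8 can reach the apicoplast, but the mCherry you are staining stays in the cytosol.

A bulky tag could also hinder handling by Atg7, but the position is the real problem, since even a small tag there would hide the glycine. Atg8 is needed for apicoplast inheritance in blood stages, so an uncleaved fusion may yield no correct clones.

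Tag the N terminus instead, leaving the glycine free, or stain untagged parasites with anti-Atg8, and co-stain for an apicoplast marker such as ACP.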